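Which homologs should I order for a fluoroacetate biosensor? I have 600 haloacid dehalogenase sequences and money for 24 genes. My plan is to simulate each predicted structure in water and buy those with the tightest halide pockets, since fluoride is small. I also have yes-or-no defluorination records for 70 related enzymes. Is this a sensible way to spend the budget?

Best answer: You could lose good enzymes that way. Defluorinators and nondefluorinators overlap in substrate-free pocket size, and they share clades. In at least one pair, residues beyond the active site, including the C-terminus, help decide activity.

Train a classifier on the complete sequences of your 70 enzymes. Withhold entire sequence clusters and see whether it ranks them better than simply consulting each enzyme's nearest assayed homolog. If it wins, assay a dozen varied high and low scorers with controls. If hits concentrate at the top, let it choose your remaining genes.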